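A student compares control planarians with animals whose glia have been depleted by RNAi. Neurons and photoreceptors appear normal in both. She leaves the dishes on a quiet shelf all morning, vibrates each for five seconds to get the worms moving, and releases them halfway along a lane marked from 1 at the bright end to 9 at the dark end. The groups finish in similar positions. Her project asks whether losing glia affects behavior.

Question 1. Why is her result inconclusive?

The worms were essentially rested, since five seconds of vibration need not impose a sustained neural load. Glia-depleted animals can look nearly normal in that state, yet lag or fail after prolonged stimulation that leaves controls unaffected.

Question 2. How should she redesign the experiment?

She should run a five-minute assay before and immediately after 20 minutes of orbital shaking at 50 to 100 rpm under a direct LED placed 25 to 30 centimeters away. Dishes, volumes and transfer times should match, with no warming or dark recovery period. Because these settings rest on little evidence, she should first confirm that spare controls still navigate normally afterward.

Question 3. Which outcome would reveal a defect?

She scores all worms every minute, including nonarrivals, and finds each group's change as after minus before. If the depleted group's change minus the control change is reliably negative, allowing for batches and repeated scoring, stimulation has exposed a deficit. Effects of the RNAi on other tissues remain a possible cause.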